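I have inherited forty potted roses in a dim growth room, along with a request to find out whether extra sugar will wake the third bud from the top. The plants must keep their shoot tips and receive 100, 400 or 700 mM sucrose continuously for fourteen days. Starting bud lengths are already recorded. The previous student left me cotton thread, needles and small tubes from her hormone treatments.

Most people would thread a wick through every stem and change only the solution. I can do that for 100 mM, using a 0.5 mm hole about 5 mm below the node. From 300 mM upward, however, sugar can crystallize on the cotton despite protection from drying. A dormant bud might then simply be an unfed bud. Capping the series at 200 mM would abandon the question, so my two high doses will enter through the rachis, the leaf's central stalk.

1. I will dissolve sucrose at 137 g/L for 400 mM and 240 g/L for 700 mM.
2. I will stake a filled 1.5 mL tube beside the leaf at the target node.
3. I will cut that leaf back to its two lowest leaflets and dip the fresh rachis end at once, to limit air entry.
4. I will top up the tube so the end stays covered.
5. On day seven, I will trim 0.5 cm and reimmerse immediately. If the tube stops losing more weight than an evaporation blank, I will trim earlier.

Each route gets its own mannitol controls at matching osmolarity, since rose does not metabolize mannitol. The wounds differ, so the three doses cannot share one response curve. I will also inspect the remaining wicks for crystals and give some plants 100 µM benzylaminopurine by wick to show that the buds can respond.

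To check delivery, spare plants get 3% of their sucrose as ¹³C-sucrose. On days four and eight, I will collect the bud, its internode and both neighboring internodes separately. From each ¹³C:¹²C ratio R, I will calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000 and compare it with water-fed plants. Second-week uptake is unconfirmed, so I will add a late harvest. Any negative result will apply only to this room's light level.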